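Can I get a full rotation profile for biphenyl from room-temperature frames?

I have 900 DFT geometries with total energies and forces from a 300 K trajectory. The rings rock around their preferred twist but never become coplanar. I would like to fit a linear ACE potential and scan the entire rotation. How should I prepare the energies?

Best answer: Most people would subtract the average energy, which even gives slightly lower test errors. But ACE interactions vanish as atoms separate, so this makes free atoms as stable as biphenyl. That reshapes the unsampled surface, and your coplanar barrier could become a dip without any bond breaking.

Instead, calculate isolated carbon and hydrogen in their ground spin states with your DFT settings. Fix the one-body terms to those energies, then fit the remaining binding energies and forces without centering or an intercept. Evidence for this is limited, so check the rotation with DFT.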